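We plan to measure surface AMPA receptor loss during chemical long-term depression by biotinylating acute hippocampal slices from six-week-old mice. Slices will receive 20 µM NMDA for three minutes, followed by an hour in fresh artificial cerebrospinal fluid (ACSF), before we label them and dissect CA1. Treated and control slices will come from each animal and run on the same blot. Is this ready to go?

Variation between animals and blots is the usual concern, but your paired design already deals with it.

What troubles me is that a timed stimulus is left to fade by itself, with nobody watching whether the cells recover. When a compound drains slowly from tissue, and its effect makes it more effective, a short pulse can become a prolonged insult. A pooled measurement then mixes injured cells with healthy ones.

In slices like yours, this NMDA treatment followed only by washing can leave some neurons irreversibly depolarized. Probably the retained agonist keeps driving receptors whose magnesium block has been relieved by depolarization. An electrophysiologist would see those cells fail, but you will grind them up with the rest. Their share is unknown, as is their effect on your bands, so you could credit plasticity with a change caused by injury.

Give the pulse a definite end by moving directly from NMDA into 100 µM APV, an NMDA receptor antagonist, for five minutes. Then use ACSF for the rest of the hour. Include 1.3 mM magnesium and 1 mM ascorbate in all these solutions. This sequence still allows depression, provided APV stays out of the induction period. Give control slices the same APV step, and before collecting samples, record from a few treated cells to check that they return near their resting potential.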